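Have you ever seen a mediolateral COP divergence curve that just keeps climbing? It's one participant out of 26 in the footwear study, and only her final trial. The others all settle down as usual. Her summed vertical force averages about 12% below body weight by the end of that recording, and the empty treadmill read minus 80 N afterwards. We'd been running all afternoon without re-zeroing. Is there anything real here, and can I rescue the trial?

It's almost certainly plate drift. Minus 80 N fits the 12% deficit for someone around 68 kg, and because COP is moment divided by vertical force, a changing offset distorts it and can keep the curve climbing.

You can probably rescue it from the raw channels. On a split-belt treadmill, fit each force and moment baseline through that belt's swing phases and subtract it. On a single plate, interpolate between unloaded readings before and after, provided stride-averaged force drifts smoothly. Then recompute COP, since detrending it won't undo the scaling error.

Keep the trial if mean force stays within about 1 to 2% of body weight and COP looks like her earlier trials. Without reliable baselines, exclude it. Check that afternoon's other recordings too, and re-zero between trials from now on.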